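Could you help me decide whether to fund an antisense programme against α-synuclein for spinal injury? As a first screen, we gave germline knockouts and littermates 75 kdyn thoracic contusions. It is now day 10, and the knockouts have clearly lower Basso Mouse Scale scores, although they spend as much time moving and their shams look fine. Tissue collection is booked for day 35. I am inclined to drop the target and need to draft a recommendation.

Hold the recommendation until you have tested whether those mice can step when their dopamine receptors are stimulated. These knockouts can lag by around two points even with more surviving axons. Injury probably exposes weak dopamine drive, which neither your shams nor your activity data would detect. You could be discarding a protective target.

1. Keep collecting weekly drug-free scores, and build the recovery curve from those alone.
2. Prepare a challenge for day 14, adding day 7 in future cohorts. If numbers permit, randomize each genotype to drug or vehicle to account for retesting and carryover.
3. Score every mouse, then give SKF-81297 at 1 mg/kg intraperitoneally. It activates D1/D5 receptors without requiring dopamine release.
4. Fifteen minutes later, repeat the scoring with the same blinded raters. Note which mice reach 4 or more, meaning plantar stepping.
5. Check for general stimulation with 10-minute movement time recordings on and off drug.
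6. Compare after-minus-before changes between genotypes, using the genotype-by-treatment interaction if you have vehicle arms.
7. On day 35, collect cords for axon and neuron counts extending about 600 µm from the epicentre. White matter area alone can miss sparing, and pooling sexes can hide it.

If only knockouts improve, temporarily and without moving more, their poor scores probably reflect insufficient drive. Together with better counts, that would justify an antisense pilot. If both genotypes gain equally, the effect looks nonspecific. If neither does, damage, underdosing and other transmitters remain possible, and I would pilot 0.1 to 2 mg/kg.

Tell your funders that this test rests on little evidence and cannot prove dopamine deficiency or superior function. Low-scoring controls would help exclude a ceiling effect. Base the final investment on temporary suppression begun after injury, since partial knockdown may avoid the knockout's handicap altogether.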